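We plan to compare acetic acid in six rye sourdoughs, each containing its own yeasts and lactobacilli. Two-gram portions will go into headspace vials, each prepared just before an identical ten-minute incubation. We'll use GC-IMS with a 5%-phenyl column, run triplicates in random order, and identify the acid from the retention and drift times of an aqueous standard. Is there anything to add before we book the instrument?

Dough fermenting in the autosampler queue would worry most people, but preparing each vial just before use removes the queue. That leaves your reliance on a clean reference to identify signals in a complex sample. A reference shows where a compound would appear. It can't show that the compound is detectable in the sample, or that nothing else appears there.

In fermented dairy, acetic acid can be missed at 700 mg/L while ethyl acetate and diacetyl together produce three peaks resembling it. Sourdough can contain both, along with abundant ethanol. An ester-rich starter might therefore be reported as your strongest acid producer, with two aroma compounds dropping out of the results.

For dough this is only a suspicion. Even the dairy findings vary between labs, and a sufficiently acidic sourdough may give real acid peaks, so book a preliminary session to settle it.

Map acetic acid, ethyl acetate, diacetyl and ethanol with individual standards. Then run a rye dough soured with little yeast activity, containing at least as much acid by an independent assay. Alternatively, spike your own dough with acid while holding its pH constant. Peaks that belong to the acid should appear in the first test or grow in the second. If they don't, report acid from the assay, and provisionally reassign only those peaks that match your aroma standards. If diacetyl overlaps, try a drift tube near 120 °C or a polar column, and confirm the separation in an ethanol-rich dough.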